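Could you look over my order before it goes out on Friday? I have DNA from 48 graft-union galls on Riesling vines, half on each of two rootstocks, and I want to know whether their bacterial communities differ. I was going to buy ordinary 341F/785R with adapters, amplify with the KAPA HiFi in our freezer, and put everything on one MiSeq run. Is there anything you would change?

Those primers will mostly yield chloroplast reads. Redesign the reverse primer so its 3′ base matches bacteria but mismatches grapevine chloroplast. Crucially, order a phosphorothioate bond between the last two bases, or switch to non-proofreading Taq. Otherwise, expect KAPA HiFi to remove the mismatch and restore chloroplast amplification.

Experience varies between labs, so first sequence a few extracts with both the old and new primers. Only if chloroplast nearly disappears should you provisionally budget for 30–90% bacterial reads, with mitochondria making up most of the remainder.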